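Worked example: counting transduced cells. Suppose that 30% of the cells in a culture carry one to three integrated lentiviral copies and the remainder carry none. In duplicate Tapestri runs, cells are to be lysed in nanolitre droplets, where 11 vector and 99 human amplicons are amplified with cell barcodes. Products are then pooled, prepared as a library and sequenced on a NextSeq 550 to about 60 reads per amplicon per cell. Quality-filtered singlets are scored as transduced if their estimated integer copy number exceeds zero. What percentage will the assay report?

I start with what a cell must show to be called positive. With 11 vector amplicons at about 60 reads each, even a single-copy cell should yield a few hundred vector reads, roughly 300 if one copy gives about half the depth of a diploid locus. A vector-free cell should yield almost none, so the two groups begin far apart.

Could pooling close that gap? Barcode hopping or chimeric PCR products could attach vector sequence to a negative cell's barcode, and if any vector read counted as positive, I would worry. But the score is an estimated integer copy number, so stray reads must look more like one copy than none. Suppose, generously, that 1% of reads are misassigned. The culture averages about 0.6 copies per cell, or roughly 200 vector reads, so each negative cell would acquire about two. Misassignment would have to be tens of times greater to approach the one-copy signal. Provided the zero-copy class allows a little background, which untransduced cells would confirm, this changes almost nothing.

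I also wonder about losing true positives, since a single-copy cell offers only one template for each amplicon. Individual amplicons will sometimes drop out, but even at a rough 10% dropout rate, about ten of the eleven remain. A droplet that fails altogether also loses its human amplicons and is filtered out. Mistaking two copies for one or three is more likely, but leaves the cell positive.

Finally, a missed doublet containing one cell of each kind would score positive. If 3% of retained barcodes were doublets, 51% of those would be positive instead of 30%, adding only about 0.6 percentage points.

I therefore expect the assay to report about 30% transduced, with both runs probably within a point or two of that if a few thousand cells pass filtering.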